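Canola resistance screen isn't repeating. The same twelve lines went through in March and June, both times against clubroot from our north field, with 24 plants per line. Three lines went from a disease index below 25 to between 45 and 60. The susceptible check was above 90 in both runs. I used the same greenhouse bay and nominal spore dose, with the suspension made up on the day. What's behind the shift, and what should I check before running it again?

My best bet is that the inoculum differed. Field clubroot is a mixture of pathotypes, and their proportions vary from gall to gall, so June's suspension may have contained more spores virulent on those three lines. That is especially likely if they share a resistance source.

Next I'd suspect higher disease pressure, from warmer pots in June or more viable spores at the same count. Either can overwhelm partial resistance, and a check already above 90 can't show the increase.

Before repeating, check these:

- Trace which galls went into each run, how they were stored and whether they were bulked on a host in between.
- Compare temperature logs, watering and mix pH.
- Look at individual plant scores and seed lots. A split between clean and heavily clubbed plants could also mean segregating seed.

Then test the three lines, a stable resistant line and the check against both inocula side by side, if any remains, at 10⁵, 10⁶ and 10⁷ spores/mL and 20 to 24°C. A difference between inocula that persists across doses points to pathotype, while matching responses implicate the June conditions. If the March material is gone, compare spores from the three lines' galls with spores from the check's galls.

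For future screens, homogenise one large pool of galls, freeze single-use portions at −20°C and randomise lines across replicate trays. If you later need defined pathotypes, raise several isolates, each from the spores in one intact, washed cell of a fresh canola gall. These are usually nearly pure, but verify each by sequencing.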